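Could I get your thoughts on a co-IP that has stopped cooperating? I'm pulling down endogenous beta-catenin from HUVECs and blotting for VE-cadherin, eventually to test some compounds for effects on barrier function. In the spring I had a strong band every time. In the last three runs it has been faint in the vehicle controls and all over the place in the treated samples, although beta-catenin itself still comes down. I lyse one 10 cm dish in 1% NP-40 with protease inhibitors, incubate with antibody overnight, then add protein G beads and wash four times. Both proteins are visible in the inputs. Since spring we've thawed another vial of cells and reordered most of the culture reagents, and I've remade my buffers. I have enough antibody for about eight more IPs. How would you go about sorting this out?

My best bet is that the cells are making poorer junctions, given the new vial and culture reagents. The remade buffers come next. Pause the compounds until the vehicle control works.

1. Check what costs no IP antibody. Compare inputs with spring samples, if available, for reduced or clipped VE-cadherin. Stain a monolayer for both proteins, looking for continuous junctions, and check buffer recipes and pH.

2. Standardize the cultures. Use passage 2 to 5 cells, two to three days after confluence, with the spring coating and feeding schedule. Check whether the new supplements contain more VEGF, which loosens junctions.

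3. Make fresh lysis buffer with 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, and protease and phosphatase inhibitors. Rinse cells in cold PBS containing calcium and magnesium, since calcium protects cadherins from proteolysis.

4. Spend four IPs comparing current cells with an early-passage vial, each in current and fresh buffers, at equal protein. Rescue by the vial implicates the cells, and rescue by buffer implicates the buffer. If all four work, culture timing was probably responsible. Save the unbound fractions to see where VE-cadherin goes.

5. If all remain faint, use one IP to try a three-hour incubation and three quick washes, then keep the rest for confirmation.

For the compounds, I'd screen by junction staining and TEER or dextran permeability, reserving co-IP for the hits.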